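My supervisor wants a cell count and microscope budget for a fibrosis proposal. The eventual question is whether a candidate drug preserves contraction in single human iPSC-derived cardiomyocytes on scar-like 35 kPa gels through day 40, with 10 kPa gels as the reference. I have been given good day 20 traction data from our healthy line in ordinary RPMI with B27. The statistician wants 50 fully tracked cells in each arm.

I should budget for keeping the cells in lactate from purification through day 40, with no return to glucose. Our attractive early data cannot justify the ordinary medium. Glucose-fed cells tend to lead at day 20, then weaken and die sooner, especially on stiff gels. I could end up testing the drug against a decline partly caused by feeding and calling it protection from stiffness.

The order will be glucose-free RPMI 1640, glutamine, B27 with insulin and sodium DL-lactate for use at 4 mM, enough for changes every two days. Replating also needs 24 hours of 5 µM Y-27632 and 5% KnockOut Serum Replacement.

The starting count equals the final count divided by retention. Keeping roughly a third means starting about 150 cells per soft arm. Stiff arms need more, so their microscope hours must wait for a pilot.

Since the evidence is narrow and other groups' outcomes are inconsistent, that pilot will cover both media and both gels to day 40. I will compare retention and each cell's force relative to its own day 20 value.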